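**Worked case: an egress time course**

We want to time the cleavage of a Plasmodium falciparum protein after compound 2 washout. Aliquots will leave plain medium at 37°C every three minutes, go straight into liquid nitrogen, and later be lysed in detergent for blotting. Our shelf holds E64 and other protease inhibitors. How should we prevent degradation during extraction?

Using an inhibitor in a timing experiment raises the possibility of changing what is timed. Bafilomycin, given to block the end of cellular recycling, also stimulates a signal at its beginning. E64 can likewise reach beyond host rupture, roughly doubling the time to vacuole rupture and poration. Reports vary, so users who add it to live schizonts should check against E64-free timings.

That disturbance requires living parasites still progressing towards egress. These aliquots are frozen before any protease inhibitor reaches them, so their schedule is already recorded. Use the ordinary method: thaw into ice-cold lysis buffer containing a broad inhibitor cocktail, E64 included, keep the extracts cold, and promptly denature them for the gel.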